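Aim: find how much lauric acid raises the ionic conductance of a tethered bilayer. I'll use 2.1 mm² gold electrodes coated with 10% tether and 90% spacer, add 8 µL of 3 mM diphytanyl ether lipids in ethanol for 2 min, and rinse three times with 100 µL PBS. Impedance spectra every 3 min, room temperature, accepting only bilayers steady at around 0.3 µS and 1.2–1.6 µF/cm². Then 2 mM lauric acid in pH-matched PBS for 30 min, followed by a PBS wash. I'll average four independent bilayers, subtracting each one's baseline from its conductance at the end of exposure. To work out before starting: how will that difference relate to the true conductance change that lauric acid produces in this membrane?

I'm using each bilayer as its own reference, so I need to ask what else changes between the two readings. The obvious candidate is the liquid exchange, which could shear the membrane or open defects. But this bilayer is anchored to the gold, has already survived three rinses, and is accepted only once it is sealed and steady. Diphytanyl ether lipids are also chemically stable, and matching the pH removes another source of conductance shifts. I would roughly expect another gentle exchange, plus 30 minutes of drift, to move the baseline by hundredths of a microsiemens, perhaps a tenth. That would matter only for a very weak response, whereas 2 mM lauric acid should partition substantially into the bilayer and plausibly give a change of order a microsiemens or more. The final wash comes after my reading, so it cannot contribute.

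Could the electrical measurement compress the response? A baseline of 0.3 µS corresponds to about 3 MΩ, and even a hundredfold rise in conductance leaves about 30 kΩ. That is well above a solution resistance of roughly a kilohm or less, so fitting the spectra should still separate the two. Since added leakage pathways act in parallel with existing ones, subtracting conductances is appropriate.

I therefore expect the averaged difference to be a good estimate of the true change produced by 30 minutes of nominally 2 mM lauric acid, with no substantial bias either way. The intermediate spectra will show whether that endpoint is a plateau, and the wash will show how much reverses.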